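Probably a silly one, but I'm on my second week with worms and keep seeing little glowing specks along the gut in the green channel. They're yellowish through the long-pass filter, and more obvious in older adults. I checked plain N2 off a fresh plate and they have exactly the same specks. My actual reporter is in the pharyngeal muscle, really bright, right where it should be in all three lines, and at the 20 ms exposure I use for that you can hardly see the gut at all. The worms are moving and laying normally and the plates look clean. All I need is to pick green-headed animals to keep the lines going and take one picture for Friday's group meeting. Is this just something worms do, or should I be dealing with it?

It's just something worms do, and you don't need to deal with it. Those specks are gut granules, lysosome-related compartments in the intestinal cells that are naturally fluorescent. They typically look yellowish through a long-pass filter, and gut autofluorescence gets stronger with age. Seeing the same thing in N2 was exactly the right control, because it shows they have nothing to do with your reporter.

Carry on picking animals with bright green pharynxes. If your lines carry extrachromosomal arrays, only some of the offspring will inherit them, so expect some dark-headed siblings. Moving five to ten green L4s to a fresh plate every three or four days at 20°C will keep each line going. Keep the three lines separate, and hold on to the previous plate until you see green progeny on the new one.

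For Friday, use L4s or young adults, which have less gut glow. Put a few on a 2% agarose pad in a drop of M9 with about 10 mM levamisole or sodium azide, give them a few minutes to stop moving, and lower the coverslip gently. A 20x or 40x objective frames the head nicely. Start at your usual 20 ms and shorten it if the pharynx saturates. A band-pass GFP filter will cut the yellow further if the microscope has one, but your current setup is already good enough.

Take a brightfield or DIC image of the same field for an overlay, and add a scale bar. While you're there, snap an N2 at the same settings, so that if anyone asks about the specks, you have the answer ready.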